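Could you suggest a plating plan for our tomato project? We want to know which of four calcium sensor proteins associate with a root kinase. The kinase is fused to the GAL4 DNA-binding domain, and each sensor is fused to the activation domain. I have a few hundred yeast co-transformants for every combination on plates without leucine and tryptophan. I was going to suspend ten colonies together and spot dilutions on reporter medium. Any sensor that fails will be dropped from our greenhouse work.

Keep the colonies separate, and test 100 per sensor, since a failure ends that sensor's prospects. True partners sometimes activate the reporters in just one colony in five to one in twenty. At the lower rate, 60% of ten-colony mixtures contain no responder, and the others may look like marginal growth.

Make a light patch of each colony on a grid lacking tryptophan, leucine, histidine and adenine, with X-α-Gal, and a second patch on plasmid-selection medium. Do likewise for 100 colonies of both empty-vector controls. Read all plates together after three to five days, recording the share of viable colonies that both grow and turn blue.

Use Fisher's exact test against the controls, and pick more colonies for close calls. Keep any sensor whose excess returns after an independent transformation, however many patches stay blank. Zero in 100 means "not detected", with a 95% upper limit of about 3%.

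Nobody knows how widespread this behavior is, but your counts will show whether it affects your sensors. Verify rare positives with a pull-down.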